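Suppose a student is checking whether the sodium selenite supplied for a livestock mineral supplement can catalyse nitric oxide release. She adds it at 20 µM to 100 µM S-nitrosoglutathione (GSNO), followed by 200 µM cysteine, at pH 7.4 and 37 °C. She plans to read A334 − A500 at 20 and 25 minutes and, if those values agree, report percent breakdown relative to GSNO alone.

**Would agreement validate her result?**

No. GSNO can be gone within roughly five minutes. Secondary products then lift the absorbance to a steady level, which can suggest that about half remains.

**Doesn't subtracting A500 protect her?**

It does not, because the products absorb more at 334 nm than at 500 nm.

**What should she do instead?**

She should scan every 30 seconds from mixing, find the lowest corrected reading, and report (A_start − A_min)/A_start with its time. Any rebound makes this a lower bound, so she should also look for disappearance of the 334 nm band.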